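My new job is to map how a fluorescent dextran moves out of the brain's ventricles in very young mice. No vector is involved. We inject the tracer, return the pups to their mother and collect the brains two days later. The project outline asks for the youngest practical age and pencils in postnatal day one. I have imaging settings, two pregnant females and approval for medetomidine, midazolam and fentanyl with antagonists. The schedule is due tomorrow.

Changing from vector to dextran doesn't remove the main constraint, which comes from the drugs. At ordinary mouse doses, I should expect to lose most or all pups anaesthetised this way before about 48 hours. Day one falls squarely in that period. They would wake and look fine, then die 12-24 hours on, well before collection. I have no grounds for thinking a smaller dose would save them.

So I'll write in 48-72 hours, aiming for about 56, timed from the last pup's arrival. If we miss the delivery, I'll start the clock at the latest time it could have ended.

That threshold isn't precisely established, and it tells me nothing about tolerance of the tracer. I'll start with a few healthy pups, reverse within half an hour of induction, and arrange warmth and non-opioid analgesia with the vet. Their breathing, colour and feeding must match those of untreated siblings through a full day and night before I commit another litter.

If the biology demands day one, I'll need an amendment for a different anaesthetic.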